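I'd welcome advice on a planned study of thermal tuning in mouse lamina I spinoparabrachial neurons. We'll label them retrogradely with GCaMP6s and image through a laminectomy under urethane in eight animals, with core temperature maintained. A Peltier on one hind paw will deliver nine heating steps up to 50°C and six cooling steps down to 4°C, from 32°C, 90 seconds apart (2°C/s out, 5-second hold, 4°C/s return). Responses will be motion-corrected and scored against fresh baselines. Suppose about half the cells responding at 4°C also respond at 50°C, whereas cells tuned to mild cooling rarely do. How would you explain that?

Stimulation history deserves a look, since 50°C can sensitise skin and cooling responses adapt. Your most extreme trials last roughly 19 seconds for heat and 26 for cold, with only five seconds at target. Ninety seconds comfortably exceeds GCaMP6s decay, which takes a few seconds, and should allow the superficial skin to return near baseline. Sensitisation can last longer, but fifteen brief, mostly milder steps are more likely to shift thresholds modestly than to create a new sensitivity in half the cold-responsive cells. Comparing cold responses before and after heating would reveal such drift.

The return from 50°C is also an 18°C cooling step, which could masquerade as a heat response. However, the cells most sensitive to cooling should then respond most readily, and yours rarely do. Onset during the heating ramp or hold would settle it.

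The likeliest explanation is two functional groups. Mild-cooling cells receive fairly selective input, probably from TRPM8 afferents. Intense cold additionally recruits nociceptive projection neurons that respond to both extremes, through polymodal afferents or convergent cold and heat inputs. The 4°C responders include both groups, which accounts for the partial overlap, although imaging alone cannot locate the convergence.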